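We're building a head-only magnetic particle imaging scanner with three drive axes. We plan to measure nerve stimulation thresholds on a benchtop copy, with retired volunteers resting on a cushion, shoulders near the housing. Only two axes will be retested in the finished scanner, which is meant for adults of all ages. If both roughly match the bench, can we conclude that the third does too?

Best answer: You'd be letting two measurements vouch for a third that may excite different nerves. Each field direction can respond differently to placement and age, so a setup error can spare two and distort the other.

Your shoulder stop probably makes placement errors run outward, and your volunteers are old. I'd suspect an overestimate, though that isn't established for your instrument.

The warning comes from asymmetric MRI head gradients. Their face-stimulating left-right axis can have a much lower threshold in the scanner than bench tests and simulations suggest, even when the others roughly agree. It rises especially steeply with age and footward displacement, about 20 mT/m per centimeter in one coil. So measure your third axis directly in 20–30 people, including young adults. Verify the deepest working position by imaging, record where sensations occur, and repeat 2 and 4 cm outward to find your own slope.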